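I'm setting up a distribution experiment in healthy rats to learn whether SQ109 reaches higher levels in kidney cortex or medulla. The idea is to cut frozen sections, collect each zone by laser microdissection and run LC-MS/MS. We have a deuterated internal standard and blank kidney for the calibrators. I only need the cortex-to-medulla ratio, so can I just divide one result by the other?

Compare each zone with its own homogenate before you divide. A ratio cancels losses only when they are equal, and a standard added at extraction misses drug already gone or still trapped. In irradiated frozen lung from tuberculous rabbits, microdissected SQ109 falls short of homogenates by around tenfold for cellular lesions and 2.5-fold for uninvolved tissue, even with careful handling. Whether rat kidney does anything similar is an open question.

From a few dosed rats, prepare three anatomically matched samples per zone: a hand-dissected homogenate, a section extracted immediately, and a neighboring section taken through microdissection. If only the last is low, look at handling. If both sections are low, look at sectioning, extraction or calibration. Shorten bench time and improve extraction, then calculate homogenate divided by microdissected concentration for each zone.

If both quotients are near one, use your readings unchanged. If they are raised equally, keep the ratio and correct the absolute levels. If they differ, multiply each zone by its own quotient, check that the results track homogenates from rat to rat, and then divide.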